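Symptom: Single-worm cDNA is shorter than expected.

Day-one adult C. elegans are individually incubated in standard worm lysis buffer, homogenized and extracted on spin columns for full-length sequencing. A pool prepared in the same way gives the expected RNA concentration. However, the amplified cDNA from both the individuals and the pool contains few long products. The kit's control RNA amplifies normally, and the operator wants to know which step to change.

Omit the lysis incubation and bead-mill each worm while it is still intact. Warm detergent and proteinase K treatment can break RNA down while leaving the amount recovered unchanged. Homogenizing afterward does not undo this, and dropping the digestion should cost little or no yield.

To confirm the fault, run the existing pooled RNA on capillary electrophoresis and look for weakened ribosomal peaks and a smear.

To correct it, transfer a fresh, washed worm into 350 µL of RLT with 1% beta-mercaptoethanol and one RNase-free 5 mm steel bead. Without delay or heating, mill at 20–30 Hz for 2 minutes in each rack orientation. Clear the lysate for 3 minutes at maximum speed, combine the supernatant with one volume of 70% ethanol, and finish on an RNeasy column with the smallest allowed elution.

Verify these provisional settings on triplicate pools of about 30, aiming for an RNA Quality Number of 8 or higher. Integrity is established only for pools, so judge individuals by cDNA length and gene-body coverage.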